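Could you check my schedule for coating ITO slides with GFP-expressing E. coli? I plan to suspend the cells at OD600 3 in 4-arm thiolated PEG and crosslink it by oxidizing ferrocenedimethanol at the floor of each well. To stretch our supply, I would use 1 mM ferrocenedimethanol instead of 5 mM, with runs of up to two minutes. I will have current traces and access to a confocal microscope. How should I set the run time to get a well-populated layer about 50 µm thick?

Most people would first integrate the current from a short 5 mM run, then hold the 1 mM sample at voltage until it passes the same charge. That traps far fewer cells. With live E. coli at 0.5–1 mM, charge keeps accumulating over two minutes while the cell-laden layer barely grows. Even 2 mM traps weakly, whereas 5 mM traps well. The cause is unsettled, but it means you should choose the concentration before the time.

1. Prepare your cells in 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer, with 5 mM ferrocenedimethanol as the mediator. This is a working concentration, and the lowest useful one is not known.
2. Include 0.1% of the PEG with a fluorescent label that contrasts with GFP. Cell positions alone cannot show you empty gel.
3. Fix the delay between loading and deposition. Your electrode lies beneath the suspension, so half an hour of settling can raise the trapped-cell signal severalfold or more at similar thickness.
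4. Deposit at +0.8 V and record the charge.
5. If saving reagent still matters, deposit at 1 mM and at 5 mM to the same charge, using the same cell suspension. Pick a charge that the dilute sample can reach within your two minutes.
6. Rinse both gels, take confocal stacks, and compare thickness and trapped-cell signal.
7. Once the mediator is sufficient, adjust the time. At 5 mM, expect about 60 µm after 60 s, so try a little under a minute for your target. Growth slows as the run continues, and layers rarely exceed 100 µm.

Diluting the culture within OD600 1–6 will not rescue the low concentration, and you should not count on higher voltage or much longer runs. Keep a lower concentration only if its rinsed gel matches on both measures. Expect 1 mM to fall well short, and plan your slides around 5 mM.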